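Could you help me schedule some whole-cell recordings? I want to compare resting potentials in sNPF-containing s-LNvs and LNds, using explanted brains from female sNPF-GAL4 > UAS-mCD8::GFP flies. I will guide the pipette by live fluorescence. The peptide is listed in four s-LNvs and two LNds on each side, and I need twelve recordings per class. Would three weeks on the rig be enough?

Hold the booking, because you will probably see no targets. Even with antibody-stained 40xUAS-mCD8::GFP, this driver labels about zero of these neurons in females and under 0.5 per class per hemisphere in males. Live fluorescence is unlikely to do better, whatever peptide the cells contain. Evidence is sparse and specific to one line, so check your stock first. Fix each sex around ZT20, locate the neurons by Timeless and PDF staining, and score GFP inside them. If positives are rare, use PDF-GAL4 for s-LNvs and validate another driver for LNds.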